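What if a negative control does part of the treatment's job? Cells that handle proteins poorly can die from expressing even a protein's normal variant, probably from general overload. Judged against that variant, the disease form seems harmless, although it kills cells.

Likewise, a DNA strand used as the inert control for an immune receptor blocker can, at high doses, lower cytokine release itself. The blocker then appears weaker than it is. Each comparison conceals whatever its two sides both do.

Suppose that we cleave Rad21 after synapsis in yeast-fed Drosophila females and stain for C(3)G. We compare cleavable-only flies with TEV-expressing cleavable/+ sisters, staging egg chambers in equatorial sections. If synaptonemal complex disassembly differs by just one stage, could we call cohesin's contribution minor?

Here too the control is acted upon, so shared damage goes uncounted. The sisters correspond to the normal variant and the control strand. Losing incorporated subunits can destabilise their complexes despite an ordinarily sufficient wild-type allele, so the true advance might be nearer two stages. Results from other laboratories are mixed, so check before calling it minor.

1. Use protease-free siblings of each Rad21 genotype as negative controls.
2. Classify induced cleavable/+ females as a partial-loss group.
3. In about 30 ovarioles per genotype, record when only dots of C(3)G remain on chromatin.
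4. Test each induced group against its own control by Mann-Whitney, and report both shifts.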